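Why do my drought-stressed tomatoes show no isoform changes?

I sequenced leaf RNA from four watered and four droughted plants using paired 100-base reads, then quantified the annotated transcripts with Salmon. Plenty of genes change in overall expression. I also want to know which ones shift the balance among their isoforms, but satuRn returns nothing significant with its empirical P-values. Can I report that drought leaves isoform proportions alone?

Not yet. With three to five replicates, satuRn detects little even when shifts exist. The rewritten edgeR diffSplice is much more powerful, provided you remove the extra variance caused by reads that fit several isoforms.

Rerun Salmon with Gibbs or bootstrap resampling if needed. In edgeR 4.6 or later, import with `catch <- catchSalmon(paths)` and calculate `catch$counts / catch$annotation$Overdispersion`. Put these divided counts and gene identifiers in a DGEList. Run filterByExpr, normLibSizes and glmQLFit, then diffSplice with the gene identifiers and drought coefficient. List transcripts with topSplice's t-tests. Avoid the older diffSpliceDGE.

Do not feed that matrix back into satuRn. Division worsens its rankings, so it should keep raw estimated counts. Division does help limma and DEXSeq's gene-level tests, but barely helps DRIMSeq.

This advice rests on the developers' mouse-based simulations, and other labs report mixed results. Check it in tomato by plotting biological coefficient of variation against abundance before and after dividing. Ambiguous transcripts should settle onto the trend, and your P-value histogram should be flat except near zero.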